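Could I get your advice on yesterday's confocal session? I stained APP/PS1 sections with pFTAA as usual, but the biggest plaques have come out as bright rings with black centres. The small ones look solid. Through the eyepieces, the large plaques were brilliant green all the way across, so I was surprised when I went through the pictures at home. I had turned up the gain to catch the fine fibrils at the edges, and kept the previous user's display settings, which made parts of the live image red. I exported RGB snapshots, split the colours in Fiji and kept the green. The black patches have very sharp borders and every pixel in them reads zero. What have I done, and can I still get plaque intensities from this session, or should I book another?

You saturated the plaque centres. The red was the overexposure warning, which your snapshots saved as pure red, so those pixels read zero in the green channel. Open an unsplit snapshot and the centres should be red. Your staining is fine.

Book another session for intensities, because even the raw files will be clipped, and dropping the large plaques would bias the results. Yesterday's images can still give counts and approximate outlines.

Next time, lower the gain or laser power until the brightest core reaches about 80% of the range, and keep those settings for every section. Save native 12 or 16 bit files and open them through Bio-Formats. For the fine fibrils, take a second, brighter image afterwards.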